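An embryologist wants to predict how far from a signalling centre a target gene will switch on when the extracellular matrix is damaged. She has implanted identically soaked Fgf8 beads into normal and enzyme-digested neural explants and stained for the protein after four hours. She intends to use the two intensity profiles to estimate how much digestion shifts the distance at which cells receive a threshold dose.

Protein at distance d and time t left the bead at various earlier times s. In a simple linear description,

I(d,t) = ∫ q(s) G(d,t−s) ds, integrated from 0 to t,

where q is release rate and G describes transport, retention and loss in tissue. Her prediction needs G, but comparing endpoints isolates it only if both sources had the same history. Identical soaking fixes only the starting load. Digested tissue may deplete the bead, turning a strong early gradient into a faint late one.

The source must therefore be measured. She should read a thin band just inside each bead's edge, unsaturated and with blank-bead background subtracted. Because q varies inside the integral, dividing by one final reading cannot generally remove it.

Earlier samples are therefore needed too. She should fix parallel groups at one, two and four hours, compare beads first, and compare tissue profiles and threshold distances only while bead signals match. Brightness is only a proxy for supply, and the window must be found for her system. A depleted endpoint alone cannot support the prediction.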